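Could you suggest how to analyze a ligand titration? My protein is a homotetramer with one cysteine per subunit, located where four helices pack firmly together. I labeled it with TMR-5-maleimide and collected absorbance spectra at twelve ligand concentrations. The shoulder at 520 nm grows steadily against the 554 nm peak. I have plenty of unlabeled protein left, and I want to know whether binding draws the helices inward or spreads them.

Most people would plot A520/A554 and call its rise a contraction. Yet these nearly linkerless dyes also need freedom to stack, which spreading helices can provide. That reversal is thinly documented, so calibrate the band against known states.

For direction, repeat the titration measuring fluorescence anisotropy at about 0.08 and 0.5 dye per subunit. Neighboring dyes exchange energy (homo-FRET), depolarizing their emission. Rising anisotropy in the heavily labeled sample therefore indicates spreading, and falling anisotropy indicates approach. Accept either conclusion only if the sparse sample stays flat and lifetimes hold constant across samples, since quenching also raises anisotropy.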